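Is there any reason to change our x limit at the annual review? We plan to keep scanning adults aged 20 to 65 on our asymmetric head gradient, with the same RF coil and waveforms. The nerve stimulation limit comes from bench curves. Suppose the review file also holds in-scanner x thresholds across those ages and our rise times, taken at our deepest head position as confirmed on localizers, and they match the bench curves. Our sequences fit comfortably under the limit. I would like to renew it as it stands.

Renew it as it stands.

A bench-derived left-right limit is a concern when nobody has tested it in the scanner. On the Impulse head gradient, that axis stimulates the face at much lower amplitudes in the scanner than bench tests and simulations predict. Whether other head coils share the gap is unsettled, so agreement between a bench test and a simulation would not have been enough.

Your file contains the evidence that decides the matter for your system. The thresholds come from inside the scanner, at the deepest position you use, with that position verified on images and with volunteers covering your participants' ages. Those are the measurements from which you would set a new limit, and they support the one you have.

There is no reason to subtract the Impulse's roughly 40% from a value confirmed directly. Nor do you need to move heads footward, which would risk lower-brain resolution for headroom that your sequences don't require. Cite the scanner measurements in the review, keep your positioning routine, and carry on with the current limit.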